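Substances that ride along with a specimen can hinder the next reaction, so that plenty looks like little.

An RNA-binding protein made in bacteria can retain bacterial RNA even after boiling in detergent and gel purification. Its DNA binding then appears weak, probably because RNA occupies the binding surface. Digesting the RNA beforehand can uncover the activity.

Similarly, DNA extracted from cat faeces on magnetic beads can contain PCR inhibitors that hide intestinal parasites. Washing the faeces with chloroform and methanol before extraction lessens the inhibition. In each case, it pays to remove the passenger ahead of the sensitive step.

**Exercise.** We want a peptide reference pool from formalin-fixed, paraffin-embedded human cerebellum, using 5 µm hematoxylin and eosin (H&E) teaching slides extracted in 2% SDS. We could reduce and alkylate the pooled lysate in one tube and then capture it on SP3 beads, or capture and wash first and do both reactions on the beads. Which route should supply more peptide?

**Solution.** The routes differ in whether residues of earlier processing are present during a reaction. Where residues interfere, product falls however much starting material there is.

The stain is the counterpart of the bacterial RNA and faecal inhibitors, and peptide production is the process at risk. Eosin probably interferes, possibly by reacting with iodoacetamide and hindering digestion, though this is unproven. The first route can shrink the pool by up to 80%, even though it includes washes later.

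Take the second route, because cleaning H&E lysate before reduction and alkylation gives about the yield of unstained tissue. Add beads at ten times the protein mass and 2.5 volumes of acetonitrile. Wash twice with 70% ethanol and once with acetonitrile. In 50 mM ammonium bicarbonate, reduce with 10 mM DTT at 50 °C, then alkylate with 20 mM iodoacetamide at 22 °C in darkness, for 45 minutes each, before adding trypsin.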